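Dear colleague,

Eight weeks at 4 °C, followed by a spell in the greenhouse, can leave wheat open to a bunt fungus that it resists in the field. The cold probably weakens some defences and helps the infection, and breeders may throw away good genes as a result.

Bacteriologists can be misled too. Targocil blocks export of a staphylococcal wall polymer and stops growth in broth, but in serum the polymer can pile up despite far higher doses. No one has explained this. In each case, the convenient setting flatters the attacker.

That brings me to your project.

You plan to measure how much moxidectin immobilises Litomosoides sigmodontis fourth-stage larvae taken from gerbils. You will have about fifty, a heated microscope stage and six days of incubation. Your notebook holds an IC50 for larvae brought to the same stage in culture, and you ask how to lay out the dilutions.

Your one number describes animals that grew up in a dish, and organisms raised that way are often easier to overcome. Read your cultures as the greenhouse or broth, and the gerbil as field or serum. I suspect that doses centred on that number would all be too low, and you would lose the batch.

Only a test will settle it for your species. But host-reared heartworm larvae have a moxidectin IC50 of roughly 50–65 µM, against 0.3 µM for their motile but stunted cultured counterparts. So start near your cultured IC50 and climb two to three logs, crowding the doses toward the top. Stop where the drug precipitates in complete medium, match your vehicle control, and put cultured larvae through the same series to measure the gap.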